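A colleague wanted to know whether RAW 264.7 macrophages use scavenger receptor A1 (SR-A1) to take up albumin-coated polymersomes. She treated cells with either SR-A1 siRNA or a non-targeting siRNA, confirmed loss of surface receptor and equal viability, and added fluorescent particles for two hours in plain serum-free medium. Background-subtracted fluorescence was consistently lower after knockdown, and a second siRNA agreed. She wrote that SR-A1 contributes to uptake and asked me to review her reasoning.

Her conclusion stands. I would have hesitated had she blocked the receptor with saturating fucoidan, which can increase polymersome uptake in these cells without serum and so conceal inhibition. That reagent's effect has to be measured on bare particles as well. She lowered the receptor with siRNA, however, and her cells never met fucoidan. The non-targeting control already accounts for transfection. She should divide knockdown fluorescence by control fluorescence within each biological replicate and report that ratio with its confidence interval. The direct comparison needs no further adjustment.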